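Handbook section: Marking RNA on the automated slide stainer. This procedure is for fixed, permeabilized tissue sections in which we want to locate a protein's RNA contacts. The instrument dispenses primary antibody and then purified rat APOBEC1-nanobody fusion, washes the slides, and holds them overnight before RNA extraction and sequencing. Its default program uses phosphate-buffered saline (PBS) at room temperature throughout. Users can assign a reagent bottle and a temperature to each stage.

1. Bind the fusion and wash in ice-cold PBS, because salt and cold reversibly suppress premature editing.
2. Flush the lines and rinse twice with cold 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor, because even 75 mM NaCl can block detectable editing.
3. Hold overnight, humidified, in that buffer at 37 °C, because the default buffer and temperature can each leave the enzyme off.
4. Check your batch on test RNA at 20–150 mM NaCl, because findings elsewhere are inconsistent. Expect roughly a quarter conversion at best.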